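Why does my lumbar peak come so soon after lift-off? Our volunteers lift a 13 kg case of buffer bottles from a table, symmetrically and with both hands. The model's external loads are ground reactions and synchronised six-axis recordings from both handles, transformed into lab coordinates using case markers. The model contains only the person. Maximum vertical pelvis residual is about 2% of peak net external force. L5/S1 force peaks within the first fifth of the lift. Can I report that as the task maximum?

Report it, with the timing you observed. Spinal load often peaks near pickup, when the person is reaching forwards and accelerating the load.

An early peak deserves suspicion when hand forces have been calculated from the object's mass and acceleration. That calculation loads the hands fully while the table is still helping. In the first and final quarters of handling, it tends to raise peaks, sometimes by around 25%, and move them nearer to pickup or set-down.

Your handles recorded the force that actually reached the hands, so the gradual transfer is already in your inputs. You have also avoided counting the case twice. Your residual is inside the 5% limit, and you checked its maximum, which catches brief mismatches that a whole-lift average would bury.

Take the largest L5/S1 resultant from each trial, express its time as a percentage of the lift, and summarise as usual without any correction. Labs disagree on how much hand force modelling matters, so check that on your own recordings if you ever consider dropping the sensors.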